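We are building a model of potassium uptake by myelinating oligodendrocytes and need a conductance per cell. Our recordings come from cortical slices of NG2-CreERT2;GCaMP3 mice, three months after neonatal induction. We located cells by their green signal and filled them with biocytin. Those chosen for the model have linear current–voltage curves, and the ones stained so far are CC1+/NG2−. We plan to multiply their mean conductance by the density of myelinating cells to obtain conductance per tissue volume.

That product is valid only if the recorded cells represent myelinating cells, so work out how a cell enters the data.

Both differentiating and myelinating oligodendrocytes are linear and CC1+/NG2−. Among labeled cells with this profile, let f be the myelinating fraction. Let m and d be the chances of seeing and patching a myelinating and a differentiating cell, respectively. The myelinating share of recordings is then

p = fm / [fm + (1 − f)d].

Waiting three months raises f. However, GCaMP3 dims with maturation, making m much smaller than d. As m approaches zero, so does p, even in well-myelinated tissue. Your mean conductance is

G = pG(myelinating) + (1 − p)G(differentiating),

so it probably describes differentiating cells. Multiplying it by the density of myelinating cells would combine two different populations.

1. Estimate p by staining filled cells for myelin basic protein (MBP), alongside CC1 and NG2, splitting markers across cells if needed. Use 1% Triton and four nights in primary antibody.
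2. Examine confocal planes about 0.3 µm apart, since projections superimpose unrelated myelin. Accept negatives only where neighboring myelin stains equally deep.
3. Count cells continuous with MBP+ sheaths as myelinating. Count linear, CC1+/NG2− cells with ramified, MBP-negative branches as premyelinating. Exclude NG2+/CC1− precursors, which rectify and have sodium currents.
4. Report unresolved linear cells as differentiating (putatively premyelinating), and state that live fluorescence guided selection.
5. Stain fixed sections with anti-GFP. Myelinating cells that appear only after amplification support a small m.
6. Put only sheath-confirmed cells into the model. If you have too few, record more with a reporter shown to stay bright at maturity.

Do not correct the mean with a guessed m/d. The dimming is known only qualitatively, in this reporter system, and no weighting can recover the conductance of cells you never recorded.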